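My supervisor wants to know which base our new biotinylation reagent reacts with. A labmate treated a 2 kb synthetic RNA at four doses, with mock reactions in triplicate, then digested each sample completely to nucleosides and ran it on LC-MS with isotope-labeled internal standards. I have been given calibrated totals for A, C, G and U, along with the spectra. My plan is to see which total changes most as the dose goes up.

First I'll express each unmodified nucleoside as an amount per unit of RNA digested and compare it with the mock reactions. The fraction lost is 1 − (treated amount / mean mock amount). A nucleoside that declines steadily with dose, beyond the scatter of the mocks, is my candidate.

Is there any reason to distrust totals by base? There would be if these were mismatch totals from R9.4.1 direct RNA reads called with Guppy. In those, a modified C can inflate errors mainly at U, possibly because the pore senses several neighbors together. I would then have to correct every position against controls and see which bases dominate the most affected sites.

But this RNA was cut into single nucleosides before measurement. Each is identified by retention time and mass, with no neighbors attached and no base-caller involved. A loss of cytidine really belongs to cytidine.

I'll go ahead with the four dose curves, then search the spectra for a growing product whose mass fits the candidate plus the tag.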